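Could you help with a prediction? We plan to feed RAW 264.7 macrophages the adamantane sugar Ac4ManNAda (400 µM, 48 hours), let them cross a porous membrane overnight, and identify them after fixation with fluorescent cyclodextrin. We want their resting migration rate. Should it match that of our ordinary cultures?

Your cells will carry the label while doing the very thing you measure, and living cells can respond to labels while looking healthy. In fly pupae, the actin reporter Utrophin-GFP slows the fat cells it reveals, probably by stabilising actin.

Your label happens to push the other way, so expect an inflated "resting" rate. Without any cyclodextrin, it raises CD11b and brings migration, CD86 and F-actin to roughly lipopolysaccharide-induced levels, although nitric oxide stays flat. Adamantane is probably responsible, since its soluble derivatives partly mimic this and the parent sugar ManNAc doesn't.

Take your resting rate from vehicle-treated cells, counted with a nuclear stain after fixation. Alongside the labelled group, run amantadine (up to 800 µM) and ManNAc (2 mM) to separate tag from sugar.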